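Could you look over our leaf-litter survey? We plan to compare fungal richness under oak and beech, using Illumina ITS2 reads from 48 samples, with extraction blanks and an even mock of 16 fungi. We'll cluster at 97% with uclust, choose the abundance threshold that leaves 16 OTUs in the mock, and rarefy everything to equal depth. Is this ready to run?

One step gives me pause: the threshold is learned from a standard containing only strong signals. Rules made that way put their mistakes among the weak cases, which the standard never tested. Gene editors meet this when they search only beside Cas9's favourite recognition motif and overlook usable guides beside a weaker one.

Your 16 fungi can survive a severe threshold, but litter holds many sparse species. I suspect you would undercount them, and might call oak and beech equally rich when they differ mainly in rare fungi. The evidence I know concerns bacterial 16S, so check this on your ITS data.

Before running, drop the requirement that filtering must bring the mock to 16. Discard OTUs with only one or two reads in the whole table, and try 0.005% of total reads as a borrowed starting value. Tabulate what each litter sample retains above and below it, blind to tree species, and lower it if plausible fungi abundant in a few samples vanish.

If the mock is still several times too rich, compare its extra sequences with the references for chimeric joins, and with your other libraries for contamination. Then reprocess with UPARSE or a denoiser. With 16S, these usually leave a handful of spurious sequences where uclust can leave hundreds, and your mock should show whether fungi benefit too.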